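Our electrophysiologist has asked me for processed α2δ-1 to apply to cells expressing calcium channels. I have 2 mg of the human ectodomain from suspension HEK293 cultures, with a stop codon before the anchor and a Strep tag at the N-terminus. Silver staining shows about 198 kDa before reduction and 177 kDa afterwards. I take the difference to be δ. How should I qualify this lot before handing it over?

Establish whether it is processed before anyone records from cells. Secreted, truncated α2δ-1 is probably mostly uncleaved, and it can show your shift with δ still in the same chain.

The most useful measurement on this lot is a pair of intact masses. Split a sample, leave half unreduced, and give the rest 10 mM DTT at 4 °C overnight. After desalting, acquire linear-mode MALDI-TOF spectra in sinapinic acid. Subtract the reduced mass from the unreduced mass. A difference near zero points to one chain, whereas departure of truncated δ costs roughly 11 kDa plus glycans.

Confirm this with an anti-δ western of both conditions, as Strep detection cannot distinguish the two forms. Look for δ remaining at 177 kDa, and keep the region around 25 kDa in view for any that was released. Should the western show release while the mass stays put, denature the sample and reduce it again.

If the main species retains both δ and its mass, label the lot mostly uncleaved. Tell your colleague that it can serve for binding work but may not regulate channels as the mature subunit does.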